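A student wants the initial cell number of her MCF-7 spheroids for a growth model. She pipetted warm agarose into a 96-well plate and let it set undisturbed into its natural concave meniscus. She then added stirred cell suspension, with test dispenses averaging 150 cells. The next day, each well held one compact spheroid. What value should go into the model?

Before division, each delivered cell is either inside the aggregate or outside it. Hence N = D − S, where N is the starting number, D is delivery and S counts cells left outside.

S can become large when withdrawing a solid mold tears agarose, leaving rough walls that hold cells for days. Here the gel set as a free liquid surface and nothing was withdrawn, so that source of loss is absent.

Taking S ≈ 0 as usual gives N ≈ D. She should enter 150 cells and report it as her counted seeding number.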